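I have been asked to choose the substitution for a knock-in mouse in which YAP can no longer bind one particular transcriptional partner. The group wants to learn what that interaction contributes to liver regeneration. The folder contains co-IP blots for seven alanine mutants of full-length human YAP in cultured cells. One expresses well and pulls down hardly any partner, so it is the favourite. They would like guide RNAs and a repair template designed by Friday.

These bands arise from YAP that both has a working interface and is free to reach its partner. Phosphorylation at S127 favours retention in the cytoplasm. If the favourite mutation increases it, I could get this same blot with an intact interface. We would then breed a mouse with broadly inhibited YAP and blame its phenotype on one interaction.

The template therefore has to wait. I need all seven mutations with and without S127A, plus wild type and S127A alone, making sixteen constructs. After confirming the numbering, I will precipitate them together and normalise partner and phospho-S127 to recovered YAP. S127A should give no phospho band. It may also bind more partner, so it is my baseline for doubles, with wild type for singles.

If the favourite shows excess phosphorylation and binds again as a double, I will reject it. I want an allele that fails on both backgrounds, has ordinary phosphorylation, folds properly and retains another partner such as TEAD. I will check its signalling separately before mapping it onto the mouse gene.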